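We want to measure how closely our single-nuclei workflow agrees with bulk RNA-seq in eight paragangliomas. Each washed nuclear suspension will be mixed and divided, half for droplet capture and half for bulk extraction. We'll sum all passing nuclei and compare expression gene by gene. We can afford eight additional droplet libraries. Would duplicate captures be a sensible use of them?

That depends on whether the sum and its comparator describe the same mixture, since isolating components can alter their balance. When the comparator is intact tissue, this is probably why normal nuclei sometimes steer a tumor into the wrong subtype. For that job one starts from neoplastic nuclei alone and checks against matched bulk, as labs report differing outcomes.

Your split comes after isolation, however. Aliquots of a well-mixed suspension contain the same populations, apart from sampling error, so whatever was lost from the tissue is missing from both. Differences arising after the split are part of the workflow disagreement you want to measure.

Summing every passing nucleus is right, and duplicates are useful. Run two captures per suspension, sum each separately, and compare their disagreement with the gap between each capture and its bulk aliquot.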